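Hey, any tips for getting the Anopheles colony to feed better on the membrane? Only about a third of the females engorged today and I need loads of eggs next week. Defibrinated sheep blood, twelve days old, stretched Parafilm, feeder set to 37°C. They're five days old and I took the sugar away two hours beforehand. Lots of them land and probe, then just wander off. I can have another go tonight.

I'd suspect the blood first. Landing and probing means they're attracted, and leaving suggests they dislike the meal or can't reach it. Use the freshest blood you can get, ideally under a week old. If you're stuck with this bottle, try adding ATP to about 1 mM just before feeding, though Anopheles respond to it less reliably than Aedes.

Two hours without sugar is also short. Take it away now and leave water, aiming for 8 to 12 hours. Stretch the Parafilm both ways until it's nearly tearing, rub it on your forearm or a worn sock, and check that the membrane surface itself reaches 36 to 37°C. Prewarm and gently mix the blood, and clear any air bubbles.

Feed during their dark period for 30 to 45 minutes, breathing into the cage at the start and then leaving them undisturbed. If you have two feeders, comparing old and fresh blood will tell you whether that was the problem.

If tonight is still poor, order fresh blood and repeat after an overnight fast. Either way, return the sugar afterwards, put out damp egg papers two to three days later, and feed again once they've laid. Today's fed females will lay too, so you have time for a couple of batches.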